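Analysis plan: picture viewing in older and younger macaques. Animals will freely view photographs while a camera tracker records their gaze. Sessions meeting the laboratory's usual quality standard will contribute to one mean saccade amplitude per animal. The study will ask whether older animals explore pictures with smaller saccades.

In children with and without ADHD searching in virtual reality, adjusting for unequal sample loss can render saccade differences inconclusive, even in acceptable recordings mostly missing 1% or less. We will check whether this extends to macaques.

If loss differs by age, including through aging itself, we will report amplitude ~ age group with and without each animal's percentage of invalid samples. The adjusted fit, whose accuracy is untested, will serve as a sensitivity analysis. A stable estimate and interval will count as surviving adjustment. A substantially reduced or inconclusive difference will be reported as inseparable from tracking quality here, with no claim that it is spurious.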